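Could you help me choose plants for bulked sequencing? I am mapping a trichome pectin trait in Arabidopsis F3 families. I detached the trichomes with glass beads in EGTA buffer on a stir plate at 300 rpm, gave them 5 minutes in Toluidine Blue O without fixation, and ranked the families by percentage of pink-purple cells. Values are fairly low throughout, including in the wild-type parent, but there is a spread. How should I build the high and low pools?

Rescore before pooling, because your ranking may mostly reflect handling. Stirred trichomes are largely clear or faint after 5 minutes even when they contain pectin, and need about an hour. The quick stainers are probably injured cells, so your pools could separate families by fragility or chance damage. Your pale wild type fits this, and there is no reason yet to blame extraction by EGTA.

First, stain both parents and a few high and low families for 5, 30, 60 and 120 minutes, alongside vortexed trichomes, which should colour almost at once. The hour is not an established minimum, so select a time at which every stained fraction has levelled off.

Next, release all families under identical conditions. Add 20 µL of 0.02% dye to 20 µL of rinsed suspension and incubate in closed tubes, dark and at room temperature, for that time. Calculate the pink-purple percentage from all whole trichomes, pale ones included.

Finally, pool the extremes of the new ranking, checking them with Ruthenium Red, which is not visibly affected by release method. If the spread disappears, hold off sequencing.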